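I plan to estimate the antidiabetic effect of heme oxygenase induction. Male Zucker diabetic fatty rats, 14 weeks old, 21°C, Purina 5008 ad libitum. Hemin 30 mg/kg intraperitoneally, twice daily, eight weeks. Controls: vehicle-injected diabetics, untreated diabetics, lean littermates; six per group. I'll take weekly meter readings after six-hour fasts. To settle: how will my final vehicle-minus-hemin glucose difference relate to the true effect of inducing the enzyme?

Let's write our measured difference as the effect of inducing heme oxygenase plus everything else hemin does. Vehicle injections account for handling and solvent, but leave that second term intact, so we need its size.

We are giving 60 mg/kg daily for 56 days, or about 3.4 g/kg in 112 injections. Hemin is about 8.6% iron, so that delivers roughly 290 mg of iron per kilogram, several times a rat's normal total body iron. Induction lasts well beyond a single dose and needs nothing like this exposure. We should expect peritoneal deposits and inflammation, oxidative injury and iron loading, with reduced eating, weight loss or stalled growth, and possibly deaths.

Would that move glucose enough to matter? Hyperglycaemia in these rats depends substantially on overeating, and a sustained fall in intake could lower it by an amount comparable to the benefit we are seeking. A six-hour fast won't erase weeks of eating less. None of our controls shares that illness, so they could all behave perfectly while sick rats look successfully treated. Weight alone won't settle it either, since worsening diabetes also costs weight.

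We could also have bias the other way, because excess iron can injure beta cells and worsen insulin resistance. That may offset part of the fall, although reduced intake is likely to act sooner and more strongly.

Our vehicle-minus-hemin difference will therefore most likely overestimate the benefit of inducing the enzyme, by an amount this design cannot recover. We should first pilot a much lighter schedule, such as 15 mg/kg twice weekly, confirming increased enzyme activity while tracking food intake and weight with humane endpoints. Then we add vehicle-injected diabetics pair-fed to the hemin group, plus groups given an inhibitor such as tin mesoporphyrin with and without hemin. Glucose lowering that exceeds pair-feeding and is reversed by inhibition is what we can reasonably credit to the enzyme.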